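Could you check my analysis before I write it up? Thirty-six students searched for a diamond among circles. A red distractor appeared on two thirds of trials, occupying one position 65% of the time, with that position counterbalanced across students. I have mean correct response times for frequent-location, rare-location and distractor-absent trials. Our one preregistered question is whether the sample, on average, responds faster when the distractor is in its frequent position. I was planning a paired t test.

Your paired test is the right analysis.

Extra care is needed when each person's rare-minus-frequent score is correlated with another ability. People who are captured more strongly have more to suppress, so such a correlation may reflect distractibility, and a few extreme participants can make the ranking of individuals look dependable. One would then adjust for capture using the distractor-absent trials and re-estimate reliability without bivariate outliers.

Your question concerns the sample's average, however. You are neither ranking students nor relating them to a second measure, so there is no correlation for capture to confound. A mean benefit can be robust even when individual scores are unreliable.

Go ahead as follows.

1. Apply your preregistered trial exclusions.
2. Subtract each student's frequent-location mean from their rare-location mean.
3. Calculate t = mean difference / (SD of the differences / √36), with 35 degrees of freedom.
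4. Report the benefit in milliseconds with its 95% confidence interval, alongside all three condition means.
5. Check that error rates do not suggest that speed was bought with accuracy.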